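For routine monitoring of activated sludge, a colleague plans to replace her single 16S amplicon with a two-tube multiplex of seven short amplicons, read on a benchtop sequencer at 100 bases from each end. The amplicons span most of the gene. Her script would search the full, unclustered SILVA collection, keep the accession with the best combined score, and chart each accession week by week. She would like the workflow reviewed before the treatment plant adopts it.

The extra regions are useful, but keeping one accession claims more than the reads support. Entries identical over the sequenced bases get the same score, and the script would chart whichever wins the tie as though it had been identified.

Combining regions greatly shrinks these tied groups. Even so, a six-pair panel spanning about 80% of the gene leaves only about 40% of entries unique in the unclustered May 2013 Greengenes release. Her seven amplicons and SILVA need their own count, and she should not assume unique identification.

That count is the most important addition. She should expand entries with up to three ambiguous bases, drop entries with more, and remove duplicate sequences. Next she should run in silico PCR, permitting at most two mismatches per primer. From each predicted product she should retain only what survives of the two 100-base reads after trimming, because using whole amplicons would credit her with any bases left unread between them. Finally, she should group entries that match across all regions and count the groups with one member. Doing this as each region is added shows whether all seven earn their share of the reads.

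The sample analysis should then sort reads by primer, match them to the references, and estimate abundances in a single fit across all seven regions. Each resulting group needs an ambiguity value, the exponential of the Shannon entropy of its candidates' shares: exp(−Σ p ln p). A value of one means a single candidate, while eight equally weighted candidates give eight. A group whose members all belong to one genus still supports that genus name.

I recommend adopting the multiplex with the best-score step replaced. The monitoring protocol should state her calculated unique fraction, and the weekly charts should follow groups, each labelled with its shared taxonomy and ambiguity.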